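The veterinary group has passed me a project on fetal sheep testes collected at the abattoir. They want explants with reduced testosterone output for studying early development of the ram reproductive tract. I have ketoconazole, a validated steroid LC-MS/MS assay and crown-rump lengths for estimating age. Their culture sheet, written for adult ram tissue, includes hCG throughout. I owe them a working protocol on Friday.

The main decision is whether to inherit that hCG. In human fetal explants it can obscure suppression by ketoconazole, perhaps because extra drive overcomes incomplete enzyme inhibition. Copying the sheet could leave my treated tissue with plenty of androgen. Human tissue secretes enough without it even in the second trimester, so I will start unstimulated and verify that sheep tissue does too.

My base will be MEMα containing 10% fetal bovine serum, glutamine and pyruvate at 2 mM each, and insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin at 1× each. No hCG or LH goes in. Each fetus will supply four groups, all at 0.1% DMSO: vehicle, 1 µM ketoconazole, 1 IU/mL hCG as a response check, and 1 µM flutamide as a receptor-blocking comparison.

I will hang 1 mm³ pieces in 40 µL drops for 14 days and renew the medium completely every 48 hours. Each piece's spent medium goes into one tube, which sacrifices timing information for volume.

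Next I will assay testosterone and androstenedione, making sure that controls sit well above tissue-free medium. The percentage reduction is 100 × (1 − treated/average vehicle value of the same fetus), and comparisons will be paired within age classes.

Each class must show a reduction before I interpret anything else. These are human doses, so a poor response calls for a concentration series alongside cord morphology, cleaved PARP and BrdU. Human cords can break down at 10 µM. Once suppression is established, I will measure INSL3, AMH and inhibin B with assays valid for sheep, since staining alone can miss dysfunction. Any age difference must be weighed against the depth of suppression.

Even the human findings vary by laboratory, and masking rests on little evidence. My pilot will therefore cross vehicle and ketoconazole with the presence and absence of hCG. The hormone returns to the shared medium only if we need it and the reduction holds.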